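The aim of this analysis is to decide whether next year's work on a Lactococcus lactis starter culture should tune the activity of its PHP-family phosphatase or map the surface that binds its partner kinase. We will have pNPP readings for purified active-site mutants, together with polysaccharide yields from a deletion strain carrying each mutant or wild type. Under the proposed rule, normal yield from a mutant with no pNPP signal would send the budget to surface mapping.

Applied as written, that rule could commit a year to a scaffolding function that does not exist. A mutant with no pNPP signal can still dephosphorylate its partner, as the related Php1 H64A does in vitro, so normal yield might come from catalysis. Only mutants shown to spare the kinase will inform the budget.

We will incubate 5 µg of each mutant with 5 µg of phosphorylated kinase for two hours at 37°C in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2, having first confirmed that wild type works there. Wild-type and enzyme-free reactions will accompany each set. From immunoblots, we will divide each phosphotyrosine-to-kinase ratio by the enzyme-free ratio, retaining only mutants that score near one.

If a retained mutant restores yield as wild type does, the budget will go to surface mapping. If it fails despite being present and folded in cells, while wild type rescues, the budget will go to tuning activity.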